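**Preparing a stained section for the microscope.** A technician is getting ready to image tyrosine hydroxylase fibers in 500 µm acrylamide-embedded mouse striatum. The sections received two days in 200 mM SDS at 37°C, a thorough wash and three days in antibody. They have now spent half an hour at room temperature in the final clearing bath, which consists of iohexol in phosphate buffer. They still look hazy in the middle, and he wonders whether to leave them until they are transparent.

He should leave them. Waiting for transparency is risky during SDS treatment, where sections of this kind usually label best after one to two days and less deeply by three, probably owing to epitope damage. The length of that step is therefore chosen from each antibody's signal at increasing depth.

His SDS treatment, though, ended at two days, and the present bath contains no detergent. Iohexol makes tissue transparent by matching its refractive index, without stripping lipids or unfolding proteins. A hazy middle after half an hour means that the medium has not yet soaked through, and appearance is a sound guide to when it has.

Move the sections into fresh medium, protect them from light, and rock them for several hours or overnight. Once they are uniformly transparent, mount them in the same medium with a spacer and image as usual. Reports on the best SDS timing are mixed, so scroll through the first stack to check that fibers are labeled at its center.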